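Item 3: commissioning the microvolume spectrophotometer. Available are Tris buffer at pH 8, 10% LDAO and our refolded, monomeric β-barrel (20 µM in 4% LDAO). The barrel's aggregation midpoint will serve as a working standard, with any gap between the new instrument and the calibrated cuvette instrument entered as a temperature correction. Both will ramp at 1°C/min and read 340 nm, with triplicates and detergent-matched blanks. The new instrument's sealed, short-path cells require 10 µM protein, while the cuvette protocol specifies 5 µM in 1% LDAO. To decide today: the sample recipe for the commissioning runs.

Diluting the stock fourfold with Tris gives 5 µM protein in 1% LDAO, exactly the cuvette recipe. Diluting it twofold gives the 10 µM needed for the new cells, in 2% LDAO. Reaching 10 µM in 1% is impossible with these solutions, since detergent can be added but not selectively removed.

The two simple dilutions share a detergent-to-protein ratio, which makes it tempting to run one in each instrument. However, transferring a temperature scale through a transition midpoint works when that midpoint is independent of the differences between samples, as in the reversible unfolding of a dilute, soluble monomer. This barrel starts as a monomer, but the signal at 340 nm comes from scattering by aggregates. Their formation requires molecules to meet and is usually irreversible, so the midpoint reflects a rate competing with the ramp. Doubling the protein can bring aggregation forward, while doubling the LDAO may delay it. A fixed ratio keeps the number of micelles per barrel about constant, but does not guarantee that these effects cancel. Any remaining shift would be recorded as a temperature error and applied to later measurements.

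Matched blanks would remove only the detergent background, and triplicates would reproduce the bias. The shared ramp of 1°C/min does rule out a difference in programmed heating time, and sealing makes evaporation from the small cells unlikely to matter.

The composition therefore has to be identical. The new cells need 10 µM, whereas the cuvette's 5 µM is a protocol choice on which its temperature calibration does not depend. The risk in raising it is that stronger turbidity over the longer path could exceed the linear range and distort the midpoint. If the first cuvette trace does so, it should be repeated in a shorter cuvette with the same mixture.

Prepare one batch from equal volumes of stock and Tris at pH 8, giving 10 µM protein in 2% LDAO, and run it in both instruments against 2% LDAO blanks.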